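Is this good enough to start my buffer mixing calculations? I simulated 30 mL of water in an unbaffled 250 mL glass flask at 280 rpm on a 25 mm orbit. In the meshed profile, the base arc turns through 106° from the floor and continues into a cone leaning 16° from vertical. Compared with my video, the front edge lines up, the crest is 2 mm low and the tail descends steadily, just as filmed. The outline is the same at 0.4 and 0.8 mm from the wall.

Rejecting this run over 2 mm would mistake ordinary model error for a fault. A sound simulation of this kind gives a crest that matches or falls up to about 3 mm short.

Low predictions do deserve suspicion when the base arc stops at 90° and meets a leaning cone. That leaves a small kink, which can depress the crest and tail by over a centimetre and put a shoulder in the tail at the joint. Your arc, however, turns through 106°, exactly 90° plus the cone angle. The surfaces are already tangent, and your steadily falling tail fits that. Keep the geometry.

Your outline also holds steady between sampling distances, so you are reading bulk liquid. There is no reason to adjust contact angle to close the gap.

Finish with the routine power check. Sum viscous and turbulent dissipation over the liquid and compare it with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where Re = ρnd²/η. Use SI values for density ρ, viscosity η, maximum inner diameter d and fill V, with n in revolutions per second. If they agree reasonably, go ahead with your mixing work.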